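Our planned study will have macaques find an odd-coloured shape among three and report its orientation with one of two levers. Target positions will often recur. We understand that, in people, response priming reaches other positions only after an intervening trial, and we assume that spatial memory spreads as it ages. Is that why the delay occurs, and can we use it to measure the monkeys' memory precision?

Each reaction time reflects several earlier responses. In human sparse colour pop-out, older responses help at changed positions while the latest barely does. Blurring memory is only a candidate explanation: it reproduces that pattern but fits somewhat worse than a fixed distance gradient. A tendency to switch after target moves could instead mask immediate transfer.

Macaques need not behave alike, so we will estimate changed-position benefits at lag 1 and pooled lags 2 to 8. Unless both confidence intervals exclude meaningful benefits, we will compare graded, complete and absent transfer across the whole history by AIC. Our reported outcome will be transfer, rather than memory precision.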